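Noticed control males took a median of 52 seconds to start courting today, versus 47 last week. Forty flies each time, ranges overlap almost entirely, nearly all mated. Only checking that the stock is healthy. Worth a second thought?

No, your stock sounds healthy. Courtship latency varies widely between males, and a five second shift in the median with forty flies is well within ordinary sampling noise. Nearly all of them mating is the more useful sign.

Carry on as planned, running controls alongside experimental flies at the same time of day. I'd only look again if latency doubled or kept rising over several sessions, or if noticeably fewer mated, and then I'd check room temperature and fly age first.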